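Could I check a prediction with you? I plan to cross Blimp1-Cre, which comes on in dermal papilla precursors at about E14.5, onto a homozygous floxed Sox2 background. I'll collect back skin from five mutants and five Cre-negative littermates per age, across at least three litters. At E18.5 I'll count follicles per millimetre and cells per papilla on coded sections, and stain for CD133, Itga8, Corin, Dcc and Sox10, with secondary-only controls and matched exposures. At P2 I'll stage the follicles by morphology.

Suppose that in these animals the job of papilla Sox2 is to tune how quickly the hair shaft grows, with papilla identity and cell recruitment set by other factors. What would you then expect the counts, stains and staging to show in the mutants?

I'd expect the mutants to look essentially like their littermates, with similar follicles per millimetre and cells per papilla at E18.5, all five markers retained, and much the same spread of stages at P2.

Follicle number reflects induction, while papilla size and those markers reflect recruitment and identity, and on your premise Sox2 isn't setting any of them. Guard follicles are already starting when the Cre comes on, but the later waves should form normally too.

The one place I hesitate is staging, since the late stages are scored partly by how far the shaft has advanced. Could slower growth look like delayed development? At P2, though, most follicles are still classified by downgrowth, bulb shape, papilla enclosure and inner root sheath formation. Shaft position matters mainly for the guard hairs, which make up only a few percent, so the overall distribution should barely move.

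The phenotype should show as shorter shafts as the coat emerges over the following days, in the hair types whose papillae normally express Sox2.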